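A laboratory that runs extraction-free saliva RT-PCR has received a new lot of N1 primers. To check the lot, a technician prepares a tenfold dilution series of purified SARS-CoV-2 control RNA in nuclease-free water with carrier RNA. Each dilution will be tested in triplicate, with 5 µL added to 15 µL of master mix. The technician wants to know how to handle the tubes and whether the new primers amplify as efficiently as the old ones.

Most people would vortex each dilution, spin it briefly and pipette it straight away, and here that is correct.

Mixing before transfer becomes a concern when the tube holds heated, unextracted saliva. Resuspended particulates can then delay amplification or cause false negatives, so such specimens are left for at least five minutes and sampled from the top. Reports on that benefit are mixed, and a laboratory should check it with its own spiked salivas. These standards, however, are purified RNA in water. They contain no saliva and nothing to settle, while incomplete mixing would carry errors down the series.

Mix each dilution thoroughly before making the next, and change tips at every step. Run both primer lots on one plate with no-template controls. Plot Ct against the base-ten logarithm of input copies, and calculate efficiency as 10^(−1/slope) − 1. A slope near −3.32 corresponds to 100%, and roughly 90–110% is usually acceptable. Compare the lots' efficiencies and their Ct values at each dilution. The result describes performance on purified RNA, so performance in saliva needs its own confirmation.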